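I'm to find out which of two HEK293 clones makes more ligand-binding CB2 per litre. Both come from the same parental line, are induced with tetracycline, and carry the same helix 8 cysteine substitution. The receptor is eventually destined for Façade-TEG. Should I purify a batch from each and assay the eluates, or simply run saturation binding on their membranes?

The second route means choosing in a bilayer for work in detergent. Such choices go wrong when candidates differ in something that matters only after the move. Among CB2 tail mutants, the one missing its palmitoylated helix 8 cysteine can look as stable as wild type in membranes, then fall behind an apparently weaker mutant once purified.

Our protein may well suffer that way. But both clones make the same protein, so the penalty comes with either and can't change which expresses more. Purifying would only add variable recovery to the comparison.

I'll use membranes from equal culture volumes, subtract nonspecific binding, and fit the saturation curves. Then I'll convert the maximum binding to receptor per litre and recommend the clone with the higher figure.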